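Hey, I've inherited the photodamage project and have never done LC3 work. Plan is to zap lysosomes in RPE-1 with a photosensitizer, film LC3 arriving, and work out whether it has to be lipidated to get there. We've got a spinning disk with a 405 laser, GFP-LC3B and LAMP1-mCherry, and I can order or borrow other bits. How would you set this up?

I'd film wild-type GFP-LC3B and nonlipidatable G120A in both parental and ATG5 or ATG7 knockout cells. You need both lines because G120A can stay diffuse in parental cells even when lipidation is dispensable, possibly because endogenous lipidated LC3 outcompetes it.

1. Make low-expressing stable lines with LAMP1-mCherry. Include GFP alone and G120A/F52A/L53A, which also disrupts receptor binding. Check your selection marker, as hTERT RPE-1 is often puromycin resistant. Confirm by blot that the knockout lacks lipidated LC3 (LC3-II), even after chloroquine.

2. Load TPCS2a, which absorbs at 405 nm, starting around 0.4 µg/mL for 18 hours, then chase for 4 hours. Keep the dishes dark.

3. Titrate the light to the lowest dose that gives galectin-3 puncta without blebbing. Include light-only and sensitizer-only controls, plus 1 mM LLOMe for 30 to 60 minutes as a positive control.

4. At 37°C, record a two-minute baseline, illuminate, then image every 20 to 30 seconds for an hour. Keep the 488 low, since it can excite the sensitizer too.

5. Measure lysosomal GFP relative to cytosol in about 20 cells per condition, on three separate days. Subtract each cell's baseline, since knockouts accumulate p62 aggregates that bind unlipidated LC3.

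If only wild type in parental cells is recruited despite equal damage, that supports a need for lipidation. If wild type and G120A both arrive in knockouts, lipidation is dispensable, and a diffuse triple mutant there points to protein binding. Should the 405 bleach your GFP badly, switch to AlPcS2a with a red laser.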